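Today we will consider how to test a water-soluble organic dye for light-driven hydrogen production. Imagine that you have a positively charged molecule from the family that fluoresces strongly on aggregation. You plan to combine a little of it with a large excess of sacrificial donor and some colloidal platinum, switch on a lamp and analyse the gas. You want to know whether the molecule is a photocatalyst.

Before you read the chromatogram, you need to know what form the dye was in. You might expect a molar solution of donor to salt it out. But take the iodide salt of a cationic distyrylanthracene. At 0.1 mM in 1 M ascorbic acid, it simply dissolves, and you detect no hydrogen. Supply 25 mM sodium iodide and it aggregates, shines far more brightly, bleaches less and produces hydrogen. The aggregates do the catalysis, so the first vial would have had you throw away a working material.

Here is the recipe for that dye. Use 0.1 mM dye in 1 M ascorbic acid at pH 4, with roughly 8 µM platinum as 3 nm particles. For each millilitre of final mixture, include 25 microlitres of 1 M sodium iodide. Mix quickly, purge with nitrogen and stir under white light at 100 mW/cm². Resist the urge to improve the aggregates by annealing. Heat them to 95 °C, let them cool overnight, and you keep only about a tenth of the output.

Why does the donor fail to assemble it? Perhaps ascorbate replaces the counterion, or perhaps the dye is just too dilute. That has not been settled, and you can use the recipe without knowing.

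For your own molecule, the benefit of iodide is something you have to find out. Make two vials at working concentration in the donor solution you will really use. One gets 25 mM sodium iodide, and the other gets the same volume of water. Look at both under ultraviolet light, compare their scattering and measure their hydrogen. If salt helps, keep it. If it does not, leave it out, and should that vial be dim and clear, explore hexafluorophosphate, concentrated sodium chloride or a higher dye concentration.

So set up both vials on the first day, and keep your molecule on the candidate list until you have tested its aggregates.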